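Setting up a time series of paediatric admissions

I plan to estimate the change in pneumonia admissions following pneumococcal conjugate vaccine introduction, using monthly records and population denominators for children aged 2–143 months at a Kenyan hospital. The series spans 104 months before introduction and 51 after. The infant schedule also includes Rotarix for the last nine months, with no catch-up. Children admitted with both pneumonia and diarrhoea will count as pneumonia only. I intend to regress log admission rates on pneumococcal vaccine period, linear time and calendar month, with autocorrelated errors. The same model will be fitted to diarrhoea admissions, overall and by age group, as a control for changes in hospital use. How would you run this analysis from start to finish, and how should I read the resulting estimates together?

Diarrhoea admissions respond to hospital use but also to enteric disease, so Rotarix could lower your control even if attendance never changed. However, it covers only nine of 51 months and, without catch-up, reaches only infants. As rough assumptions, if rotavirus causes 30% of infant diarrhoea admissions, effectiveness is 60% and coverage across that age band averages 40%, infant admissions fall about 7% during those months. That averages about 1% over the post-introduction period, and less across all ages, far too little to mimic substantial confounding.

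Your coding rule could also move children into the diarrhoea series when their pneumonia is prevented, but only those who would still need admission for diarrhoea, probably a small group.

I would proceed as planned. Fix case definitions and age bands, calculate rates, and plot both series, marking any strikes or recording changes. Fit your model, choose the autoregressive order from the residuals, and check that the pre-vaccine trend is reasonably linear. Use a count model where age bands have zero months. Report exponentiated vaccine-period coefficients as rate ratios with confidence intervals, and refit without the last nine months, expecting little movement.

Then read the estimates together. A pneumonia ratio below one with a diarrhoea ratio near one supports a vaccine effect, particularly if strongest in vaccinated ages. If the vaccine did nothing, both should sit near one, or move together with hospital use. A comparable fall in diarrhoea would therefore be a real warning of shared confounding, which Rotarix could not explain away.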